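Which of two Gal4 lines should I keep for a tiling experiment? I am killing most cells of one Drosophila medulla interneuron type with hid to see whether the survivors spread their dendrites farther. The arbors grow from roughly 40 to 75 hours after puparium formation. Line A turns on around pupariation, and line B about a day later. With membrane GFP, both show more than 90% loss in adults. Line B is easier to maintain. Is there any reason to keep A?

Keep both until you have looked at pupae. Lines that finish with the same adult loss can leave very different amounts of membrane while dendrites are growing. Hid-driven removal can take days, and with B you should provisionally expect about half the signal to remain near the end of your window. Those remnants may still tell a survivor where to stop, making you underestimate the effect of neighbors.

Dissect each line, with and without hid, at about 40, 58 and 75 hours. For every brain, take R = mean GFP / mean neuropil counterstain in a consistent region and depth. Then compute loss = 1 − mean R(with hid) / mean R(without hid). Use controls of the same stage, since adult controls would mix ablation with developmental changes in expression.

Pick the line with the least material left across that window, as long as the medulla layers and input projections remain normal. It will probably be A, although driver strength matters too. Larger survivor arbors with A would suggest that B's slower removal hides part of the phenotype.

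The estimate of half comes from limited evidence in one cell type, so let your own measurements decide.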